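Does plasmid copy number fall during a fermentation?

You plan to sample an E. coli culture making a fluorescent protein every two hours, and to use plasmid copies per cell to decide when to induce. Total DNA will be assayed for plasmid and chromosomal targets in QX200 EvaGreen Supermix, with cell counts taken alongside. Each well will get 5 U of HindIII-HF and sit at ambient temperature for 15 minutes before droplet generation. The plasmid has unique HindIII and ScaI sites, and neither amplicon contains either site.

Most people would run the time course straight away, at most checking the enzyme with a quick digest in its supplied buffer. That check passes and misleads. HindIII-HF cuts in its buffer, but in the planned wells it leaves plasmid supercoiled and genomic DNA mostly in long pieces. BamHI-HF fails there too. You would be timing induction from measurements on DNA that you wrongly believed was cut.

ScaI-HF cuts both kinds of DNA under those conditions, and whatever sets it apart from the other two, the fix is the same.

1. Replace HindIII-HF with 5.5 U of ScaI-HF per 22 µL, keeping the 15 minutes at ambient temperature. Your map allows this, as it opens the plasmid and preserves both targets.
2. Before starting the fermenter, treat about 140 ng of purified plasmid exactly that way in 22 µL of 1× supermix. Do likewise with host genomic DNA. Vendor-listed enzymes need this check as much as any other.
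3. Run each on agarose next to its untreated counterpart and a digest in the enzyme's own buffer.
4. Look for plasmid moving to its linear size and chromosomal DNA spreading into a smear. Some leftover circular plasmid is normal with ScaI-HF. If a lane looks untreated, select another enzyme and repeat.
5. Try the revised reaction in ddPCR with blanks and a freshly diluted standard. Judge digestion by the gel, as low plasmid counts can stay low when cutting improves.

For a construct that forces you to use HindIII-HF, begin with 15 minutes at 37 °C ahead of droplet generation. It does cut in the warmed mix, though you would need to establish how fully, and with what effect on the counts. Predigesting and diluting also works, with no assured advantage and a possible cost in lost template or spurious positives.

This plasmid needs neither fallback. Use the gel-checked ScaI-HF digest for every time point, and choose the induction time from that series.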